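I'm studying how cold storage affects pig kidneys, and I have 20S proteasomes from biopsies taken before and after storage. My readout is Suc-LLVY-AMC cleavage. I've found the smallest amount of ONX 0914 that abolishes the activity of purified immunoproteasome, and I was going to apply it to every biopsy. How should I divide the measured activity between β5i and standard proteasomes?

Recalibrate before dividing anything. Your kidneys may contain β1–β2–β5i intermediates, which take more ONX 0914 to inhibit fully than other β5i subtypes. At your present dose, their surviving activity would inflate the standard share at β5i's expense. Obtain that intermediate and run dose curves beside standard proteasome and immunoproteasome under identical conditions. Use the concentration that abolishes the intermediate's activity while leaving standard proteasome active, then estimate β5i's share as 1 − treated rate/vehicle rate. The supporting evidence is sparse and from human proteins, so verify the difference with pig references.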